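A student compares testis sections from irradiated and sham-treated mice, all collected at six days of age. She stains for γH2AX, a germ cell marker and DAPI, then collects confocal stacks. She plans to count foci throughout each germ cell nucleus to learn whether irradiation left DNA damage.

**When can whole-nucleus counts mislead in testis?**

In spermatids, anti-γH2AX may cross-react with the adjoining acrosome. This is unconfirmed and labs' findings differ, so anyone scoring spermatids should check with an acrosome marker.

**Does that concern apply to these mice?**

It does not. Six-day-old testes have no spermatids yet, and their germ cells lack acrosomes.

**How should she proceed?**

She should count foci within the full DAPI outline as planned, use one threshold for both groups, and compare per-animal values. She needs no acrosome stain or mask.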